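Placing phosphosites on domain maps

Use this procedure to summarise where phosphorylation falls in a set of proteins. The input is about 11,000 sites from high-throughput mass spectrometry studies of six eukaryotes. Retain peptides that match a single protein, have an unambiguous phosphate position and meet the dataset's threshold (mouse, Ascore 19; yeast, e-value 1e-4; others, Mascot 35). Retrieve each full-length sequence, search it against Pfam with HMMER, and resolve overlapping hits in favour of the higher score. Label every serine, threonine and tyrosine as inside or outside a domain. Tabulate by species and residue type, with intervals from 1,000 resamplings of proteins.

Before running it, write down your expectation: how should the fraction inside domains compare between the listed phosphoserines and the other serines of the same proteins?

Let's start with what our tools were built on. Pfam searches work best on conserved, mostly folded protein families, and rely on recognisable sequence similarity. Our full-length eukaryotic proteins supply that. Some domains will be missed, and some Pfam families are disordered, but we compare serines within the same proteins, so both groups share the annotation. Mislabelling would have to be pervasive to erase a contrast.

Could false sites manufacture a shortage inside domains? They would have to be both common and concentrated outside domains. After these filters, we expect roughly a few percent to be wrong. Random misidentifications would resemble background serines and weaken the contrast, while a misplaced phosphate usually moves only a few residues and keeps its domain label. Neither error should create the pattern.

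Now we add the chemistry. Kinases generally bind an exposed, extended stretch of chain. Linkers and tails offer this readily, whereas many domain serines are buried or held in secondary structure. Serine itself is common in disordered regions, but our comparison already allows for that.

So we write down that a smaller fraction of phosphoserines than of other serines will lie inside domains. We expect that direction across species, with wider intervals for small datasets and a substantial minority of sites still inside domains.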